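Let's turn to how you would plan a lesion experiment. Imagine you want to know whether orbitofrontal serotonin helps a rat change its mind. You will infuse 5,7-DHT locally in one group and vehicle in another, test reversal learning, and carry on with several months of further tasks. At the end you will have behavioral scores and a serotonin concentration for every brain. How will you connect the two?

The depletion you find after this lesion can depend on when you look. In male Lister Hooded rats, expect roughly eighty percent loss at three weeks. Look beyond three months, and the tissue can be indistinguishable from sham, even in animals whose learning was impaired. You would be tempted to call those failed surgeries and throw away informative rats.

Do the fibers grow back? Probably, but that hasn't been established, and some lesions may simply have been weaker from the outset.

Either way, you need tissue from the time the behavior matters. So put at least five more lesioned rats and five more shams through the same round of surgery. Give them the same anesthetic, pain relief, food and training as the others. On the first day of your key test, choose them by lot and compare orbitofrontal serotonin between the groups. That tells you whether the procedure worked, although it cannot vouch for each remaining animal. If the loss is small, repair the procedure. If it is large, analyze your tested rats, including those whose serotonin ends up looking normal.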